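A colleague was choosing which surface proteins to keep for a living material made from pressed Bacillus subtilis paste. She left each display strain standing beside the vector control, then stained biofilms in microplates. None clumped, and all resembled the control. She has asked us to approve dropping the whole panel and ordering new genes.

Keep the panel until you know how quickly each strain's pellet comes apart. Your material needs cells that hold together after compression, which neither screen measured.

Spin down density-matched cultures, including the control, in identical tubes. Leave each pellet intact beneath its medium, roll gently at one fixed speed, and sample the upper liquid's OD600 over two hours. Run this independently three times, then shortlist strains whose area under the OD curve is reliably below the control's.

Nobody knows how often this rescues a candidate, and any promising strain still needs testing in the paste.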